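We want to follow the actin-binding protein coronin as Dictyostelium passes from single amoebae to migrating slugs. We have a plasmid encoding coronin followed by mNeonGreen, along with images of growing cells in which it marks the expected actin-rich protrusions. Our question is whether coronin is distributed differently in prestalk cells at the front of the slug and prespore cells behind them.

At fixed imaging settings, background-subtracted intensity is roughly I = k × E × F. Here k covers optics and fluorophore brightness, E is expression, and F is the fraction of reporter that remains fluorescent.

Dividing one stage by the other approximately cancels k, which defines retention:

R = median slug intensity / median growing-cell intensity.

R still combines changes in E and F. An Achilles fusion with the same vector and promoter should share the change in E, and Achilles stays bright in slugs. Thus R(test) / R(Achilles) far below one implicates the fluorophore or its position.

Position matters because mNeonGreen with an unoccupied C-terminus can lose most of its fluorescence during development, perhaps by being degraded. Growing-cell images contain no information about that later fall in F.

The design follows from this. Occupy that end by building mNeonGreen-linker-coronin, or use coronin-Achilles if coronin needs its N-terminus untagged.

The loss is not reported everywhere, and the benefit of reversal is extrapolated from Lifeact. We should therefore measure R for all three constructs, sampling both ends of about ten slugs each, before interpreting coronin patterns.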